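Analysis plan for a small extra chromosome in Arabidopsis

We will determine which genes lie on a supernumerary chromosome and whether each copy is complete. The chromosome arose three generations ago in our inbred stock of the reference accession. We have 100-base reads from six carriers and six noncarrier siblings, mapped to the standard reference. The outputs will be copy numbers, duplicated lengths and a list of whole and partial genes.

We will infer these quantities directly from short-read coverage. That approach can mislead for old copies, whose introns may diverge until their reads fail to align, making complete genes resemble retrocopies. Our chromosome arose from the reference accession only three generations ago. Its introns are essentially identical to the reference and will align normally, so no long-read comparison is needed to recover them.

Each plant's depth will be divided by its genome-wide mean. We will calculate the carrier-to-noncarrier ratio R in windows along the genome and for each gene's exons and introns, excluding positions with poor noncarrier coverage. At single-copy diploid loci, extra copies will be estimated as 2R − 2, so one additional copy should give a ratio near 1.5.

Genes with elevated depth from end to end will be scored as complete duplicates, and genes crossed by the edge of an elevated block as partial. The span of each block will be reported as its duplicated length, after confirming that its boundaries agree among carriers.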